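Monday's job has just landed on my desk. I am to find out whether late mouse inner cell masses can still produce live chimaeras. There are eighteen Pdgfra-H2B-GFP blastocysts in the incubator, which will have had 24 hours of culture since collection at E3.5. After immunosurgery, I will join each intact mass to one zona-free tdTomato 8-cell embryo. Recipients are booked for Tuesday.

That extra day means the primitive endoderm will have formed a polarised layer on one side. I need that side touching the host. Left outward, it would stay on the surface in place of trophectoderm, and I would get blastocysts that implant but never reach term. Random pairing could make capable donors look incapable. So, under fluorescence in M2 with 300 µg/ml phytohaemagglutinin, I will turn each green face towards the blastomeres before sticking the two together. I will recheck in the culture well and transfer nothing with green on its outside.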